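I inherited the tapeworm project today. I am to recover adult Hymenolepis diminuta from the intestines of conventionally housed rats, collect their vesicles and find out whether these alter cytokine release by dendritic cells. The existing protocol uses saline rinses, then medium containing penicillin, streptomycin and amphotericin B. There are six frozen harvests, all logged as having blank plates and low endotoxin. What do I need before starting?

These worms come from a gut, so they could carry mycoplasma through those rinses and all three drugs. Neither logged test would reveal it. It could then purify with my vesicles and trigger TLR2, which I would misread as a tapeworm effect. I will mark the frozen harvests as status unknown and check them by PCR.

For new cultures, I need ciprofloxacin from the first wash onward. I will put 10 µg/mL in 0.9% saline with 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. The worms get four fresh 15-minute baths and three fresh one-hour baths at 37 °C, then serum-free RPMI with every dose halved, replaced daily. Each day's collection must pass both mycoplasma PCR and plating before I pool it.

Those doses have only narrow support, from Ascaris, and might affect tapeworms or their vesicles. I will therefore split my first batch, leave ciprofloxacin out of one half, and compare mycoplasma results, movement and vesicle activity before committing.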